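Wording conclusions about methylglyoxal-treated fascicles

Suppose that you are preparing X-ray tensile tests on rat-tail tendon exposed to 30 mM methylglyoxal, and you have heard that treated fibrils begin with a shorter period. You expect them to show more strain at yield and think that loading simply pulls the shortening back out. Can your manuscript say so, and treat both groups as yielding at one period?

No. The shortening itself is real: at 1.5 MPa, these fibrils start about 1–2 nm below controls after 6–24 hours of exposure. Recovery may account for much of their extra strain, but that remains unsettled.

1. Measure the gap in starting period, D₀, from your first frames at equal pre-stress and hydration. Every strain value depends on this baseline.

2. As a first approach, measure absolute D at the tissue's 0.2% offset yield point in both groups. Assigning them one period would assume the answer.

3. Split the treated-minus-control difference as Δextension = ΔD_yield − ΔD₀. This separates starting lower from finishing higher, which strain cannot do.

4. Give strain and stress with both terms. Matching periods need not mean matching mechanical states: near 68 nm, fascicles treated for 6 hours bear roughly double the control stress after relaxation.

5. Offer recovery only as a possible interpretation. The shorter period could instead be a new rest length, making the added strain true extensibility.

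6. Base the manuscript's conclusion on the measured starting and yield periods.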